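A biochemist who finds the expected mass usually takes the enzyme's product as identified. With oxygenases that make peroxide rings, however, the iron routinely added to the assay can yield a rearranged isomer, probably by cleaving the ring. Reaction conditions can thus supply an impostor that weighing will never expose.

**Worked case.**

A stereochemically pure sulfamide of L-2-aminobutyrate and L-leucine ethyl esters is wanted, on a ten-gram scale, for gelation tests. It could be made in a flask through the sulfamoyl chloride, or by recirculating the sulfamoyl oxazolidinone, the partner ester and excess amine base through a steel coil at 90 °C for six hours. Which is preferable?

The coil holds a surplus reagent against sensitive groups, an arrangement that favours side reactions. Base, like the iron, may generate isomers, so a mixture's gelling behaviour could be attributed to one compound.

Published oxazolidinone conditions can give diastereomers from aspartate and glutamate esters, probably by reversible α-deprotonation. Evidence is scant, and extension to this case needs checking, but doubled NMR signals should be budgeted for. Choose the flask. Form the chloride over 24 hours in hot acetonitrile with 3.3 equivalents of sulfuryl chloride and no base. Introduce triethylamine only at the ice-cold coupling, finish with 30 minutes at room temperature, and determine the crude ratio from resolved NH signals.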